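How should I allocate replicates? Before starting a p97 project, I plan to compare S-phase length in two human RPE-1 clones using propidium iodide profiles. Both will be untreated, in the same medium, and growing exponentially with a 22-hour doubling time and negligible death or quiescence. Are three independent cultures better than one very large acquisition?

**Best answer:** You are turning a snapshot into a duration, which can mislead when turnover differs. A protein imported into plant peroxisomes, for example, can look scarce there, possibly because it is quickly removed.

For matching profiles to hide different speeds, the whole cycle must stretch in one culture. Six hours of p97 inhibition appears to do this, stalling all phases together, so that experiment requires following cells labelled with EdU beforehand. Your clones, however, cycle steadily with the same known period. Their phase fractions therefore do translate into hours.

Use three independent cultures per clone, on different days, with about 20,000 single cells each. Fit the histograms, apply the standard age correction for exponential growth, and compare durations with the culture as your replicate.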